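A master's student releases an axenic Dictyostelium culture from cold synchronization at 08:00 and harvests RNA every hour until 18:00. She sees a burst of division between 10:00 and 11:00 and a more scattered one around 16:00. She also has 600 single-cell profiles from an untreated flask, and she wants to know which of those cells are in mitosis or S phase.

**1. Which harvests should define her signature?**

She should select genes that peak at 13:00–15:00, which is 5–7 hours after release, and are significantly higher than at 11:00. M/S transcripts accumulate ahead of the second division. The 08:00–10:00 harvests are excluded because they poorly reproduce the normal program, perhaps owing to cold shock.

**2. Why not compare the morning burst with the afternoon?**

By 11:00, G2 growth genes, including ribosomal protein genes, are peaking, while her supposed afternoon baseline would contain the real M/S peak. She would tend to call growing cells mitotic. Moving to 09:00 would catch some mitosis genes but miss most markers of untreated M/S cells.

**3. How can she check the result?**

The timings are not firmly established, so she should bin genes by peak hour and let hypergeometric overlaps with her single-cell cytokinesis and growth markers settle the windows. Independent confirmation needs something like a PCNA reporter. Roughly 30% of cells may score high despite the brief S phase, probably because late-G2 cells are included.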